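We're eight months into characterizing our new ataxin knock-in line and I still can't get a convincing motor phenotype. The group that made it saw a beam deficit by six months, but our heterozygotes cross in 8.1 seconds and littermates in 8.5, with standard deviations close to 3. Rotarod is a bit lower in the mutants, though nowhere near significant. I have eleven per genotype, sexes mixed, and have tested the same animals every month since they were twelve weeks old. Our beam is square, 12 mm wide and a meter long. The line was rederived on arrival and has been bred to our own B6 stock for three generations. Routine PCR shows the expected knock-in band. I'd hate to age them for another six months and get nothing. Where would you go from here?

I'd size the CAG repeat before aging them further. A routine genotyping band can confirm the allele while missing a contraction, and rederivation may have founded your colony from a shorter repeat. Send DNA from current mice and any archived founders for fragment analysis, and compare with the originating lab's length. If it has contracted substantially, breed from your longest carriers or reimport.

If the repeat is intact, I'd consider these in order:

- The task may be too easy, especially after monthly practice. Try a 6 mm square beam and a round one of about 10 mm, scoring hindfoot slips blind from video. Include untested littermates if you have any.
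- Your mice may differ from theirs. Ask whether the published deficit was in heterozygotes, and on which background and beam. Homozygotes, if viable, usually show signs earlier.
- You may be missing a modest effect. Eleven per group reliably detects only about a 3.8 second difference. Analyze all the rotarod sessions in a mixed model with sex and weight, and plan on about 20 per genotype next time.

I'd keep aging this cohort if the repeat matches and the harder beam shows a trend. If behavior stays flat, check a few brains for the line's reported pathology or transcript changes. If those are absent too, put the six months into homozygotes or fresh stock.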